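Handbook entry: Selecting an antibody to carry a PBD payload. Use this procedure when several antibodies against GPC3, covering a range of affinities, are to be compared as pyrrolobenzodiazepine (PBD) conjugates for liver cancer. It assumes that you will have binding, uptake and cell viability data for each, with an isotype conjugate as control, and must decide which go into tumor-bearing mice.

1. Retain a moderate, fast-dissociating binder that internalizes, even if it kills like isotype. Such a conjugate can control tumors best.
2. Compare it in xenografts with the top killer and isotype, matching molar dose and drug loading to equalize payload.
3. Give a fully active dose and a third of that, reducing until the top killer only partly works. High doses conceal differences.
4. Watch for six to seven weeks, because regrowth comes late.
5. If it beats isotype and at least equals the top killer, stop excluding candidates on viability.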